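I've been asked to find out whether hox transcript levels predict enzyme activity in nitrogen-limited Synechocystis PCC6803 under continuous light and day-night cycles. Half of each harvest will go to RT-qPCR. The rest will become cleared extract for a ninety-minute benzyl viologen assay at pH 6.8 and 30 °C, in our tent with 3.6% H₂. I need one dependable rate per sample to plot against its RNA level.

The obvious move is to trust the tent and assay straight after clearing. But net dye reduction would halt about thirty minutes in, even with no air contact, leaving me fitting mostly flat line.

Desalting into anoxic buffer and adding 2.5 mM reduced glutathione keeps it running over two hours, at about twice the peak rate. That won't excuse careless transfers. Seconds of air leave about a tenth of the initial rate, and glutathione brings back only some, slowly. I'll give every harvest both treatments, keep it anoxic throughout, and plot maximal rate per milligram.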